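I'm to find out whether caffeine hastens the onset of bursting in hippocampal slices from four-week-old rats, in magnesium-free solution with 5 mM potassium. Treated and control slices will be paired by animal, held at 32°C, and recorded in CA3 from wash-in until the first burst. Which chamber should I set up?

An open choice of chamber gives me pause, because one recipe can produce different events in different preparations. In this solution, submerged rat slices mostly develop seizure-like events and hardly ever spreading depolarization (SD). Mouse slices give SD about 80% of the time with flow on both faces, and about 20% with flow on top only.

To hurt me, though, that would require an endpoint that depends on what the bursting turns into. Both events begin with similar bursts, and my clock stops at the first one. These slices may well never reach SD, and my latencies will be no worse for it.

I'll use a submerged chamber for both groups, with flow on both faces so that most slices do burst, and time the first burst.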